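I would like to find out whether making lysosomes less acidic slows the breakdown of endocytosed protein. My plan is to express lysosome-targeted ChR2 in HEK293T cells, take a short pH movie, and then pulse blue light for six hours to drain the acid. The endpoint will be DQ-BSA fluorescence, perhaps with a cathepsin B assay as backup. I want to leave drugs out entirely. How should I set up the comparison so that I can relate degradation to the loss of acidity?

DQ-BSA fluorescence builds up as lysosomal proteases cut the protein and relieve quenching of its dye. It tells you about digestion, so the direction of the pH change has to be established separately. Your design would start in the wrong direction: in HEK293T cells with a functioning V-ATPase, lysosomal ChR2 acidifies the lumen within one to three minutes, even though it conducts protons. Six hours of pulsed ChR2 activation also increases DQ-BSA degradation. You could end up concluding that losing acid helps digestion.

I would proceed as follows.

1. Build the experiment around mCherry-tagged, lysosome-targeted NpHR3.0. This chloride pump raises lysosomal pH with no drug present. Make a matching tag-only group.
2. Establish the direction first. In sister dishes, coexpress lysosomal pHluorin, stimulate at 594 nm and image at 488 nm for three minutes. Illuminate both groups identically, and proceed when the pump cells brighten progressively relative to the controls.
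3. For the degradation assay, omit pHluorin and use green DQ-BSA, which can be separated from mCherry. Load all dishes equally.
4. Apply 589 nm light for six hours in 80 ms pulses at 5 Hz and 2.15 mW/cm². Cells stay viable on this schedule. The tag-only dishes get it too.
5. Compare background-subtracted DQ-BSA fluorescence per cell. Expect less degradation with NpHR3.0.
6. Drop cathepsin B as a backup indicator of pH. Cathepsin B and L activities move in opposite directions with these opsins, so neither can substitute for a pH reporter.

The early pH rise may not persist for six hours, so measure pH in sister dishes at the endpoint if you want to discuss it. NpHR3.0 also changes lysosomal voltage and calcium, which prevents you from crediting pH alone.

Run the study with NpHR3.0, and report the early pH change and the later degradation as two measured effects of activating it.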